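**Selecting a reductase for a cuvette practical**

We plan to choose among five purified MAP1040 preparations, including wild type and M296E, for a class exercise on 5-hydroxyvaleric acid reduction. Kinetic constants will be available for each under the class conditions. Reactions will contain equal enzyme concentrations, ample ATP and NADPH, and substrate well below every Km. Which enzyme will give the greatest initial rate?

1. Identify what is being optimized. Efficiency can be a poor guide when choosing a reductase for living production cells. In Corynebacterium glutamicum, for example, the sluggish M296E outproduces wild type in batch fermentation of 1,5-pentanediol. This exercise concerns only the initial rate of purified protein, so growth and sustained production do not enter the choice.

2. Use the low-substrate rate law, v ≈ (kcat/Km)[E][S]. It applies because substrate is well below Km and cofactors are plentiful. With equal enzyme and substrate concentrations, a tenth of the efficiency gives about a tenth of the rate.

3. Put all constants in the same units and rank by kcat/Km. Ranking on kcat alone would answer a different question, namely which enzyme is fastest at saturation.

4. Check the leading preparation by following NADPH loss at 340 nm. Take the early linear slope and subtract a blank without acid, so that background oxidation is excluded.

5. Issue the enzyme with the highest kcat/Km to the class, since it gives the fastest reaction per molecule.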